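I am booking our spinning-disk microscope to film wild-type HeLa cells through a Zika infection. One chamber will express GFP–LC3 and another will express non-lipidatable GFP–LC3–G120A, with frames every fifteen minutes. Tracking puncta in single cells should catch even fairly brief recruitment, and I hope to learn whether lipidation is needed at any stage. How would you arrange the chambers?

Add ATG5 knockout chambers for both reporters from the first session. During Zika infection, G120A forms very few puncta in wild-type HeLa cells, but both reporters form puncta in knockouts that cannot lipidate LC3. Filming only the wild type would therefore suggest a false requirement.

Match expression, give all four combinations a mock chamber, and subtract the corresponding mock count at every frame. Afterwards, fix and stain for p62 and a target-membrane marker to separate aggregation from recruitment. If both reporters collect on those membranes in knockouts, conclude that recruitment there proceeds without lipidation.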